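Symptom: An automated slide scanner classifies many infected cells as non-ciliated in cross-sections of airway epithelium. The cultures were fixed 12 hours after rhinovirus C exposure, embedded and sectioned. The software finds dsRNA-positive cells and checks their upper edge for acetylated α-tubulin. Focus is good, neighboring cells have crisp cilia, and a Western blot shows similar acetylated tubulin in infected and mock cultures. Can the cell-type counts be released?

The telling detail is that the software identifies cells by their apical edge 12 hours into infection. By then, rhinovirus C can scatter acetylated tubulin through a ciliated cell while leaving FOXJ1 in its nucleus. Total tubulin barely changes, so the blot offers no reassurance, and rescanning will not restore the tufts.

Hold the counts and stain fresh sections for FOXJ1, dsRNA, tubulin and nuclei together. Calibrate on mock sections from the same donor. Change the classifier so that a FOXJ1-positive nucleus means ciliated, with apical, dispersed or absent tubulin exported as its own measurement. Accept and flag obvious tufts on FOXJ1-negative cells. Reserve non-ciliated for cells lacking both. If a cell's nucleus lies outside the section, list it as unscorable. Recalculate each donor's ciliated share of scorable infected cells.

The evidence is narrow and reports conflict, so validate the change. FOXJ1-positive cells without tufts should be overrepresented among infected cells compared with neighbors and mocks. If many tufted infected cells lack FOXJ1, that marker may be unstable in your cultures.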